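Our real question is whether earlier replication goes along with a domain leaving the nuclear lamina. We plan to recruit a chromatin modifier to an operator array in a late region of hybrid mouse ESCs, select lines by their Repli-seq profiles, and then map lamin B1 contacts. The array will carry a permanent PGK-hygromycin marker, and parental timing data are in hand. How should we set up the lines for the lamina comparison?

Your description says "PGK" without a species, and that matters here. The mouse promoter can advance a late region before you recruit anything, spoiling your baseline and masking the change you hope to relate to lamina contacts. Sequence the plasmid and use human PGK, which is usually neutral for timing as long as it makes a short, terminated transcript. Point it away from long genes. Neutrality is not assured at every site, so establish that a marker-only line retains parental timing before investing in lamin maps.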